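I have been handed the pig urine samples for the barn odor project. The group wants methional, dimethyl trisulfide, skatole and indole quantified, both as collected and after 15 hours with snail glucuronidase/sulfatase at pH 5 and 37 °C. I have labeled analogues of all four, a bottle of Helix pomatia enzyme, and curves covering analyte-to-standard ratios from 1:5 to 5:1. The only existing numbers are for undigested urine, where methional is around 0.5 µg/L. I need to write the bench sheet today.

A rushed bench sheet would produce sulfur values extrapolated beyond my highest calibrator. I would have increased the indole standard and left methional and dimethyl trisulfide alone, seeing nowhere to attach a glucuronide. But functional groups predict this badly. In human urine, digestion lifts those two roughly ten and fifteen times, respectively.

So I need two standard mixtures. For the digest mixture, I will multiply each baseline concentration by the urine volume and then by its expected rise. Methional in 10 mL comes to 0.5 ng/mL × 10 mL × 10 = 50 ng. With only 5 ng, I would land near 10:1. I will pencil in 15 for the trisulfide, 3 for skatole and 600 for indole, and spike once incubation ends, as those multipliers assume.

Can I trust them in pigs? They are thinly supported even in people. I will run a few animals separately, replace the multipliers with what I measure, and aim for equal analyte and label. My report will say "released or formed," since I cannot name the sulfur precursors.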